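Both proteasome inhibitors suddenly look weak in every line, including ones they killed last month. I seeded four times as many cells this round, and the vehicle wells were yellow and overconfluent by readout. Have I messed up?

Probably only the seeding, and that's easily fixed. Yellow, overconfluent vehicle wells had stopped growing and may have saturated the readout, which lets treated wells catch up and flattens the curve. Crowded cells also tend to be less sensitive to proteasome inhibitors, and there is less drug per cell. That fits both compounds weakening in every line at once. I wouldn't use this run's IC50s, as renormalising won't rescue them.

Repeat at last month's density with the same treatment time, starting from healthy, subconfluent flasks, since overgrown cells can lag after plating. Aim for vehicle wells at no more than about 80% confluence at readout, with the medium still red or reddish orange. For one reliably sensitive line, put the old and fourfold densities side by side with the same drug dilutions. If potency returns only at the old density, you have your answer. Look at the wells before adding reagent, too, because obvious death with a high signal points to a saturated assay.

If the drugs still look weak at the old density, check the dilution arithmetic and compare fresh stocks with the current ones, as repeated thawing and storage in medium can cost potency.

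If you needed the extra cells for lysates, use larger wells or dishes, keeping the original cells per square centimetre and scaling up the medium to match.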